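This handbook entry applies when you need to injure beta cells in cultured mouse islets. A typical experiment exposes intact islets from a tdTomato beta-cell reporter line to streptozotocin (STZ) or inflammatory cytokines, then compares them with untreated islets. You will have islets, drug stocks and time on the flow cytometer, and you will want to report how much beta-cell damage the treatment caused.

Measure non-beta survival at your working dose. Despite its entry through GLUT2, STZ has a narrow selective window, and TNF-alpha with IL-1beta and interferon-gamma kills both populations.

1. Rest islets for 24–48 hours, then give groups of 70–100 vehicle or 0.5, 1.0 or 1.5 mM fresh STZ for 16 hours. Close spacing matters: expect selectivity around 1 mM and almost no survivors of any type at 1.5 mM. These are one laboratory's values, so titrate locally.
2. Image before dispersal to catch disintegration.
3. Combine trypsinised islets with their medium, because dead cells are shed.
4. Use a viability dye that outshines beta-cell autofluorescence. Excluding debris, count live beta, live non-beta and dead cells. Dead cells lose tdTomato and cannot be typed.
5. Calculate percentages of all cells, dead included, then divide each live percentage by its vehicle value. Check with counting beads that recovery is comparable.
6. Choose a dose that lowers the beta ratio and leaves the non-beta ratio near one. If both drop, use less.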